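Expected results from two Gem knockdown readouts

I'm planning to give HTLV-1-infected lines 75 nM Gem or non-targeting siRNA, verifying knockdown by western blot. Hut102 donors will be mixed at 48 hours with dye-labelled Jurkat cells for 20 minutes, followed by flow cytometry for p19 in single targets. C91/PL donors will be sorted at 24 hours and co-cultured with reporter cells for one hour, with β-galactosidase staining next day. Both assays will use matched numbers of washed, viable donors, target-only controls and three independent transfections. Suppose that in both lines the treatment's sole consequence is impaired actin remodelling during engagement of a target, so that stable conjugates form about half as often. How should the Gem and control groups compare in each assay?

Both readouts depend on donors delivering material to targets during a short contact, so I want to know whether anything else in the procedure could mimic or hide a conjugation defect.

I'll take the siRNA first. If it lowered virus production, both signals would fall without any specific defect in transfer. To explain a halving, it would have to remove something like half the transferable virus. But its sole consequence here is impaired actin remodelling on engagement, so virus supply is unchanged. The non-targeting control shares the transfection stress, and matching viable donors covers cell loss.

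Next come washing and sorting. HTLV-1 is held partly in assemblies on the donor surface, and shear can strip some away. That would lower the signal in both groups alike, and it would take severe stripping to push both down to background. Ordinary washing and sorting are unlikely to do that, and washing usefully removes free virus. The Jurkat dye is likewise shared by both groups.

Then I consider how contact ends. Gating on single targets excludes Jurkat cells still attached to donors, which could understate the difference, although normal resuspension and staining should separate many pairs. In the reporter assay, donors left behind overnight could make further contacts and narrow the gap. Catching up fully would require most reporters to be reached in both groups, which is unlikely if donors are washed off after the hour.

I therefore expect Gem knockdown to lower both readouts. There should be fewer p19-positive Jurkat cells with Hut102 donors and fewer β-galactosidase-positive cells or foci with C91/PL donors. After subtracting target-only background, roughly half the control value is a reasonable estimate for each, although brief contacts could make the drop somewhat smaller. Both results would reflect less frequent conjugation with normal virus production.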